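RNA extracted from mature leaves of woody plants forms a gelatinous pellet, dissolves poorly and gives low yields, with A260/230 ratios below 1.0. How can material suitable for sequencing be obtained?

The gel is almost certainly coprecipitated polysaccharide, so switch to CTAB extraction with lithium chloride precipitation.

Grind 100 mg of leaf in liquid nitrogen and add 1 mL of buffer at 65°C (2% CTAB, 2% PVP-40, 2 M NaCl, 100 mM Tris pH 8, 25 mM EDTA and fresh 2% mercaptoethanol). Incubate for 10 minutes, extract twice with chloroform:isoamyl alcohol (24:1), then precipitate overnight at 4°C in 2 M LiCl. Spin cold at 12,000 g for 20 minutes, wash with 70% ethanol, dissolve, treat with DNase and clean on a column. Aim for A260/230 above 1.8 and RIN around 7 or higher.

If gel persists, halve the tissue and prewash the powder with sorbitol buffer. Sigma's Spectrum plant kit is a convenient alternative for many samples.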